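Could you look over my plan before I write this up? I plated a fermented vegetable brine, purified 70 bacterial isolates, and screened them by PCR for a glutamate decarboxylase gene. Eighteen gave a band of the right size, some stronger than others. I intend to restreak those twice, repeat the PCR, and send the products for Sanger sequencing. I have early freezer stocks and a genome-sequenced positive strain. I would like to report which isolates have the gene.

Spend that effort measuring copies per genome. Trace template can give a band even after five single-colony passages, and its sequence will match, so a noncarrier could pass both of your checks.

Extract DNA from the early stocks. Run replicate qPCRs for your gene and a single-copy chromosomal gene such as *tuf*, with equal DNA inputs. Include your sequenced carrier, a noncarrier, and an extraction blank, and check melting curves.

For each assay, plot Cq against log10 template and calculate E = 10^(−1/slope). Then calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, where each ΔCq is the carrier's Cq minus the isolate's.

Plot log R. Isolates near R = 1 are likely carriers, while those around 0.001 or below should be reported as trace signals. For anything between, test several separate colonies. Repeat the qPCR over about five passages, during which a stable carrier will hold its level.

These boundaries rest on limited evidence, so sequence the genomes of representative and ambiguous isolates. Look for the gene in recognizable flanking DNA at roughly chromosomal depth or higher, searching raw reads too.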